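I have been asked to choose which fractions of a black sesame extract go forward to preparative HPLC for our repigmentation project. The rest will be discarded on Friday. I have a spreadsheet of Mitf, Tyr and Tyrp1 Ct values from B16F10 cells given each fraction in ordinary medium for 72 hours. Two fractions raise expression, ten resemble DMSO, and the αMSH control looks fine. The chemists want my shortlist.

I could send the two obvious names, but I cannot justify discarding the others. These cultures had no keratinocytes feeding them αMSH, so a fraction that enhances that signal could look just like DMSO. The control brings its own hormone and cannot reassure me.

I will advance the two and hold the ten. First I will titrate αMSH from 0.02 to 20 nM and take the highest dose that leaves transcripts, tyrosinase activity and melanin unchanged, probably near 0.2 nM. Then I will test non-toxic doses of each fraction with and without this priming dose, added simultaneously in phenol red-free medium. My solvent-matched controls will be vehicle, priming alone and 20 nM αMSH.

At 72 hours, I will calculate 2^(−ΔΔCt) for primed fractions against priming alone, and test the fraction-by-αMSH interaction by two-way ANOVA on ΔCt. Dose-dependent hits join the shortlist if tyrosinase activity and melanin also rise under priming.

Support for this approach is narrow, so I cannot predict any rescues. Friday's disposal must wait until I have checked.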